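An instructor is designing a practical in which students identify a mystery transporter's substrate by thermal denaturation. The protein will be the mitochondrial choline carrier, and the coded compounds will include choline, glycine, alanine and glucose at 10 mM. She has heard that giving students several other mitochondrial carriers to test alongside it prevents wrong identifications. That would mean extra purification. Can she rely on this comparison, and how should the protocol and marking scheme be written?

**1. Why not just have students pick whatever melts higher than buffer?**

That natural first approach can reward wrong answers. Between 10 and 50 mM, glycine and alanine stabilize mitochondrial carriers with substrates unrelated to them. Careful students could obtain repeatable rises with both and declare a transporter of small neutral amino acids. Telling them to ignore small shifts is no cure, because a true substrate may yield less than two degrees and the amino acid effect need not be equal on every protein.

**2. How dependable is the comparison with other carriers?**

It is a workable way to sort hits, and her example suits it. Choline stabilizes its own carrier without stabilizing the phosphate, ADP/ATP or dicarboxylate carriers, whereas the amino acid effect extends to several family members. What it delivers is a candidate for a transport assay. A shared shift gives no evidence of a substrate, though weak binding remains possible. The amino acid effect might also be different or absent in another detergent or protein family, so she should rehearse the practical with the actual class materials.

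**3. What should students do, and what earns the marks?**

Supply the mystery protein and those three reference carriers in one buffer, detergent and lipid mixture. After the initial screen, students test every hit, along with the glycine sample, on all four proteins at 10 and 50 mM in triplicate. Each protein also has triplicate tubes without compound. The work can be divided among benches, provided each bench runs its own blanks.

Students calculate each shift as the melting temperature with compound minus that of the same protein without it, then plot the four proteins together for each concentration. Anyone who finds only shared shifts should earn credit for reporting no convincing candidate and proposing more compounds. She should purify the extra carriers and give full marks for choosing the compound whose shift is unique to the mystery protein or clearly larger there, and proposing a transport assay on it.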